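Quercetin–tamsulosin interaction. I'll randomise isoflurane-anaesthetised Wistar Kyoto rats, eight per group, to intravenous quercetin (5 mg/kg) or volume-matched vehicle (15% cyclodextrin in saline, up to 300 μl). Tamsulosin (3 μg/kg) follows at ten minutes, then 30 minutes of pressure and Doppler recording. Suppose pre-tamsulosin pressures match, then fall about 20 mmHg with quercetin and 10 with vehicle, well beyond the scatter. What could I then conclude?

I could conclude that quercetin pretreatment enhances the acute fall in pressure after tamsulosin in these anaesthetised rats, roughly doubling it at these doses, an extra 10 mmHg.

Could the cyclodextrin be responsible? Each rat gets at most 45 mg in 300 μl, roughly 1–2% of an adult's blood volume, so any volume effect should be small and brief. More decisively, both groups receive the same vehicle on the same schedule, so any effect on pressure, heart rate or flow is shared, as is that of isoflurane. Pressures also match just before tamsulosin, so neither group starts with further to fall. The vehicle does not explain the gap.

With randomised groups and a separation well beyond the scatter, the difference can be attributed to quercetin. I'll report the between-group difference in pressure fall with its confidence interval and the 30-minute time course. Dividing Doppler flow by pressure will give conductance, showing whether greater dilatation in the recorded beds accompanies the larger fall.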